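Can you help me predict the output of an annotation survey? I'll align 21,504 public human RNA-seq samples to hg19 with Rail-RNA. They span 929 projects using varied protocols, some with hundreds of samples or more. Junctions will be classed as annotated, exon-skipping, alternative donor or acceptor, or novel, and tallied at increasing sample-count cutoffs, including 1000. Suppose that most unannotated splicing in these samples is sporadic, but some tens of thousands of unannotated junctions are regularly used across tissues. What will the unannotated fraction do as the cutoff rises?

A sample-count cutoff filters on recurrence. Sporadic junctions are very numerous but each appears in few samples, whereas annotated junctions in expressed genes appear repeatedly.

Samples within a project share a protocol, so could one large study make its own junctions look widespread? At cutoffs of tens or hundreds, it could contribute some. To pass 1,000 unaided, though, it would need over a thousand samples, with the junction detected in that many. Your projects average about 23 samples, so very few could do this, and the regularly used junctions you posit would draw support across tissues and studies. That won't change the trend.

The unannotated fraction will start as a large majority, fall steeply as sporadic junctions drop out, and then decline much more slowly. At 1,000 samples, tens of thousands should remain beside roughly 250,000 annotated junctions, giving something like 10–20% as a rough estimate. Most should be exon skips or alternative donors or acceptors. As the cutoff approaches the whole collection, the fraction will dwindle towards zero, leaving mainly annotated junctions in ubiquitously expressed genes.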